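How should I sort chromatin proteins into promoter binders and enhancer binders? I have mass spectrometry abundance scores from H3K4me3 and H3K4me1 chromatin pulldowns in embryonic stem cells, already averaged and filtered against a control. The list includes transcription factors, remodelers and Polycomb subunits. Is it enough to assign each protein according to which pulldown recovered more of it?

Mostly, but record the H3K4me3/H3K4me1 ratio and flag every PRC1 and PRC2 subunit as unreliable, whichever side it falls on. Your scores reflect the marks across all the chromatin a protein covers. Polycomb proteins spread around repressed promoters where both marks are similarly low, so expect near ties, with PRC2 leaning toward false enhancer calls. Treat those as possible binding around repressed promoters. Consistent replicates cannot exclude this, because they sample the same chromatin. Call other near ties ambiguous, and set your cutoff from the margins of calls that ChIP-seq contradicts.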